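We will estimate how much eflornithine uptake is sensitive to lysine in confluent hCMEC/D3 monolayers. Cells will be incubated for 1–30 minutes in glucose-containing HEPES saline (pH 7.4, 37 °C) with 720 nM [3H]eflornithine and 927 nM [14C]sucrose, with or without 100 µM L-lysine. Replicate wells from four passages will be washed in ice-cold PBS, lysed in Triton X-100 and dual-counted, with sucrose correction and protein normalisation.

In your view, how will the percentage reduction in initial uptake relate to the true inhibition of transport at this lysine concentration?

Sucrose-corrected uptake assays were developed for intact tissues and cells that exclude sucrose, retain substrate through a quick cold wash and take up too little to change the bathing solution. Confluent hCMEC/D3 cells should meet those conditions. Their junctions are leaky, which would matter if you measured flux across the monolayer, but uptake into a lysate depends on intact plasma membranes, and sucrose accounts for the fluid left between cells.

Could lysine damage those membranes or otherwise poison the cells, mimicking inhibition? It would have to do so within minutes at 100 µM, which is around or below plasma levels and below what ordinary culture media contain. In buffered saline with glucose, that is implausible, and appreciable damage would tend to show as increased sucrose space or lost protein.

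The method also relies on measuring entry before efflux matters. Cationic amino acid carriers can exchange substrates, so by 30 minutes accumulation may reflect both efflux and lysine that has entered the cells. Your time course starts at one minute, however, so you can fit the early linear portion. Eflornithine at 720 nM should be far below carrier saturation and will not appreciably compete with the lysine.

I would expect the percentage reduction in sucrose-corrected initial uptake to closely match the true inhibition of eflornithine influx by 100 µM lysine. Calculate it as 100 × (1 − initial slope with lysine ÷ initial slope without). It describes the share of total influx blocked at that concentration, which may be smaller than the share carried by lysine-sensitive transporters, because 100 µM need not saturate them.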